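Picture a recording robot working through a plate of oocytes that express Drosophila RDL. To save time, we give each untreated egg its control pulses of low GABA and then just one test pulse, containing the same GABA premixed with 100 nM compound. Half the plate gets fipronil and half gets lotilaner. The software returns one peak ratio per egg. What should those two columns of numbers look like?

Most people would reason from binding speed and put slow lotilaner near 100%. But an allosteric antagonist can increase current on first contact. Expect roughly 130% for lotilaner, while fipronil already inhibits, at roughly 80%. Lotilaner falls to about 70% only on later pulses, which our robot never delivers. So program two to five test pulses, divide each peak by the last control peak, and report every ratio separately. The evidence covers few conditions, so check the rise on your instrument, using the inactive enantiomer as a negative control.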